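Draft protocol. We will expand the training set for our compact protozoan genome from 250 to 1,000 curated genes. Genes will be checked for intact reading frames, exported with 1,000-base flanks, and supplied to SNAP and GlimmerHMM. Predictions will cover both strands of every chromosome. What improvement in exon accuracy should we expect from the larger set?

Comments. The draft assumes that one input recipe serves two different learners. Wherever candidates have different needs, a uniform treatment can hide what one of them could achieve. Certain eggplant lines, for example, yield no embryos from anthers on the standard medium, yet readily do so on another.

Here the candidate at risk is SNAP, and the treatment is the long flank. Relative to 250 bases, it can remove about ten exon points at this training size, for reasons not established. GlimmerHMM escapes that penalty. SNAP may therefore improve very little, making the curation seem wasted.

Flank length can matter as much as this fourfold expansion, and each program needs its own optimum. Please amend as follows.

1. Reserve one chromosome for testing and separate genes for tuning.
2. Export identical training genes with 250-, 500- and 1,000-base flanks, adjusting exon coordinates.
3. Train both finders on every export, and pick each one's length by exon sensitivity and specificity on the tuning genes.
4. Check the choices by resampling, then score the test chromosome once.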